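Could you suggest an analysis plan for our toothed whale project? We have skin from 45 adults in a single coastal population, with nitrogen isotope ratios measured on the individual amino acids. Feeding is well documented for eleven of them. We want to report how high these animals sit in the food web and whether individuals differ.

Estimate trophic position from proline and phenylalanine as TP = 1 + (Pro − Phe − 3.1)/4.5, since the conventional glutamic acid equation can run far too low in whales. This is plausible for Norwegian killer whale skin, but success elsewhere varies and species can be misranked. First confirm that your eleven documented animals land near one plus their diet-weighted prey TP, and stop if they miss badly. Keep comparisons within this population's skin. For modest dietary differences, cluster the multi-amino-acid profiles and label the groups using those eleven. Don't count on threonine as a backup.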